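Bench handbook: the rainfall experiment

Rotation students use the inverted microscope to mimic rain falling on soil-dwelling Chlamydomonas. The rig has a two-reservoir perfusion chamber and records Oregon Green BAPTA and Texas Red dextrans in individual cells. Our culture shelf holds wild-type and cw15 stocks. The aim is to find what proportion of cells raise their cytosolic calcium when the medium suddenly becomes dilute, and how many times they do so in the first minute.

1. Take the walled wild type. Although wall-deficient stocks such as cw15 look easier to stretch, they may give no spikes, while half or more of walled cells should respond. The evidence is limited and the cause unknown, so pair any cw15 run with walled cells.
2. Load the dyes biolistically, wait two hours and pick motile cells, which helps exclude damaged ones.
3. Perfuse at 3 ml/min with 5 mM HEPES, pH 7.4, 1 mM KCl and about 300 µM free Ca²⁺. Much higher calcium can provoke spontaneous spikes.
4. Change quickly to deionized water plus 50 µM CaCl₂, because twofold dilution is too gentle. Capture 3-5 frames per second to resolve two-second events.
5. Divide each cell body's green/red ratio by its fitted baseline. Accept values above 1.03 lasting at least two frames, since spikes average only about 6%. Check this rule on resting cells. Expect around four spikes per responder in the first minute.
6. Challenge silent cw15 cells with 120 mM NaCl. They can respond strongly to salt, and a spike confirms that the dye works.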